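An electrophysiologist would naturally assume that age-matched controls make any recording day fair. Yet knocking down the protein DPP6 changes the resting conductance of cultured cerebellar neurons much less at nine days than after fourteen, probably because younger cells are immature.

A fly geneticist might equally trust a one-hour harvest, which captures genes induced by light-driven firing. Brains stimulated with potassium need about 90 minutes, and nobody knows why. Each experimenter would measure an unfinished response and call it small.

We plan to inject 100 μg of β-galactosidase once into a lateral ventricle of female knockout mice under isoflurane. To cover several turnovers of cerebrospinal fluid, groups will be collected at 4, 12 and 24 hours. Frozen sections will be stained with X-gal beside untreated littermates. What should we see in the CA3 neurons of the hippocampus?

All three times are drawn from a rapid process other than the one being scored. If the scored process is slower, extra samples inside that window only repeat the negative.

| Case | Tempting cue | Slow event | False verdict |
|---|---|---|---|
| Cultures | Bright knockdown reporter | Conductance change | Inactive knockdown |
| Fly brains | Response to light | Induction by potassium | Failed stimulus |
| Mice | Fluid turnover | Enzyme build-up in neurons | Failed delivery |

Expect mainly perivascular staining, with CA3 blank or nearly so throughout. The rows share a pattern, and cannot tell us the mechanism or length of the lag.

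The fact to learn is that hippocampal neurons become detectably positive between 24 and 48 hours after this dose, on limited, qualitative evidence. Put the main group at 48 hours and a second at 72–96 hours as insurance. Keep a first-day group only if onset or route matters, and score CA3 apart from vessels, against a wild-type reference.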